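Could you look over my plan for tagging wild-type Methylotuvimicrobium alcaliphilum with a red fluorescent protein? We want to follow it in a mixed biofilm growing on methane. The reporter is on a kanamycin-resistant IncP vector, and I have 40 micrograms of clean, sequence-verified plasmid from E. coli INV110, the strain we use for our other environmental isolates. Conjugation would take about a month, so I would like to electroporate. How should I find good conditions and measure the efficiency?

The usual approach is to start with unmethylated DNA and tune the pulse, but in M. alcaliphilum that DNA can leave every plate empty. INV110 lacks both Dam and Dcm methylation. This helps with recipients that cut methylated DNA, whereas yours appears to need the marks. They may shield sites from its nucleases, although that is unproven.

1. Remake the plasmid in a Dam⁺ Dcm⁺ host such as TOP10 or DH10B. This matters more than anything below. Avoid JM110, which lacks both marks, and BL21, which lacks Dcm.
2. Prepare a vector known to replicate in your recipient from that same host. Pulse it beside the reporter, along with a no-DNA control. If only the known vector gives colonies, examine your construct or its preparation.
3. Keep the DNA source fixed while comparing wash buffers, voltages and recovery times. Begin with overnight recovery without antibiotic, and try shorter and longer periods too.
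4. Run each comparison about three times. Calculate efficiency as colonies / (micrograms of DNA × fraction plated), and confirm transformants by PCR.
5. If IncP vectors still establish poorly, consider a recipient cured of its native plasmid, which seems to compete with them. Switching to conjugation may not remove that obstacle. Curing can improve conjugation by roughly two orders of magnitude, but a benefit for electroporation is only inferred.

The evidence behind the host recommendation is narrow. Other genetic differences between hosts could contribute, and it is unknown whether Dcm alone suffices. You can check by pulsing equal amounts of your old and new preparations. Measure efficiency in your own cells, since wild-type and laboratory-adapted lines may differ.

If you later tag another methanotroph in the biofilm, start afresh. Compare one plasmid from hosts with both marks, Dam only and neither, adding plasmid reisolated from that recipient if you can get it.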